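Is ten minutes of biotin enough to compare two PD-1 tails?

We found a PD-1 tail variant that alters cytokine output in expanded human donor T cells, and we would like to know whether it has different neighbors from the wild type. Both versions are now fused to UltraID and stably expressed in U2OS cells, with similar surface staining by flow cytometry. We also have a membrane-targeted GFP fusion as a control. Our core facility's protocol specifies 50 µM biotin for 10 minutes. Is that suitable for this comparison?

It is the right place to begin. Biotin requirements depend on the host cell, and yours is U2OS, an established line. The case that calls for much heavier labeling, typically starting at 500 µM overnight, is UltraID expressed in expanded primary T cells, where the facility's recipe can fail outright. A receptor does not bring that difficulty along just because it normally belongs to a T cell.

Plate the wild-type, variant and control lines at matching density in regular growth medium. Give each 50 µM biotin for 10 minutes at 37°C, leaving a duplicate plate untreated. Chill the plates and rinse them well so that unused biotin does not take up bead capacity. After lysis, check by streptavidin blot that the treated lanes are stronger than the untreated ones and that PD-1 differs from the GFP control. Then perform replicate pulldowns and compare the two tails, allowing for the amount of each bait.

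Once that pulse gives a clear signal, prolonging it mainly risks collecting more bystander proteins.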